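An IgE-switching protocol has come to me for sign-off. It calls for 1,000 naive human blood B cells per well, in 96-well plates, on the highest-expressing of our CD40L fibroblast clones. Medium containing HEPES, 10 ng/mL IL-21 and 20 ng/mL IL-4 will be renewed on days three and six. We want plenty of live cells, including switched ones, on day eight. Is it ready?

Each stimulus seems to have been set generously on its own merits. That works if their effects are independent, but where they interact, the highest settings together can give the poorest outcome.

IL-4 and CD40L can behave that way in cultures with IL-21. Even 1 ng/mL IL-4 can lower survival and expansion, more so with high CD40L, and we'd be giving twenty times that repeatedly. I'd expect a thin harvest, which we might blame on the donors.

I'll send it back for revision. Switching requires some IL-4, but we should add it once, at seeding, titrating from 0.1 ng/mL, and renew only IL-21. We should also start with about 4,000 low-expressing feeders per well. Clones differ, so I'll keep the strong one as a comparator, and choose the lowest IL-4 dose that gives enough live switched cells.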